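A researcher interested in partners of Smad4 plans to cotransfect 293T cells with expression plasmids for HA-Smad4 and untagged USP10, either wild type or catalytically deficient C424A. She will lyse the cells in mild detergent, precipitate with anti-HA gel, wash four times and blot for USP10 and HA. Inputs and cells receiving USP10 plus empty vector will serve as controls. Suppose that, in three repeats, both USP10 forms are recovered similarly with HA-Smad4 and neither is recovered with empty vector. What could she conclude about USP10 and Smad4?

Anti-HA gel captures HA-Smad4 along with proteins that remain bound through mild lysis and washing. USP10 is absent from the empty-vector precipitates, so, given comparable inputs, its recovery depends on HA-Smad4 and is not due to sticking to the gel.

She can conclude that USP10 associates with HA-Smad4 when they are coexpressed in 293T cells and, because C424A is recovered equally well, that the association does not require USP10's catalytic activity. The contact could be direct or bridged by another protein. Overexpression can favour weak binding, which would matter for a further claim about native concentrations and would call for precipitating the endogenous proteins. It does not undermine her finding that the two can associate.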